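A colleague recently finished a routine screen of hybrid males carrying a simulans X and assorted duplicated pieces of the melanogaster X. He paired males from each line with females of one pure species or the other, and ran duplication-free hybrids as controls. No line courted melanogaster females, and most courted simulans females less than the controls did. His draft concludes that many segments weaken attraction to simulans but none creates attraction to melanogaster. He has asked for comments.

Repeat the screen with F1 hybrid females and simulans females, and compare those two targets within each line. Neither conclusion follows from the present data.

The zeros say little, because rejection of pure melanogaster females probably depends on several overlapping cues. A segment could change the response to one and leave rejection intact. F1 females bear the melanogaster pheromone yet are more acceptable, which gives a partial shift room to appear.

The drop against controls is also expected without any change in preference. Carriers often court far less, perhaps owing to their eye markers or the extra DNA.

Since experience with this design is limited, first establish that controls sometimes court F1 females and that hybrids with a complete melanogaster X favor them. Then allocate equal numbers of males to each target. Calculate each line's F1 courtship rate minus its simulans rate, and seek positive differences using Fisher's exact test with Holm correction, taking the remaining lines as the reference. Check candidates on pheromone-perfumed versus solvent-treated simulans females.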